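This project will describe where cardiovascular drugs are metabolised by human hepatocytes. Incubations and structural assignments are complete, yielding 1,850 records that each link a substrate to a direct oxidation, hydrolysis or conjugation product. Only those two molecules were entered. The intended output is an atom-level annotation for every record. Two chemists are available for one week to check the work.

We will fix maximum common substructure (MCS) alignment as the primary method and accept no substitute mapper without validation. Because co-reactants are absent, RXNMapper may assign a substrate's acid oxygen to an added group. Errors of this kind probably account for its expected shortfall of roughly twenty points in exact agreement and its approximately threefold excess of partial labels. We expect LocalMapper to be comparable to MCS.

As these expectations are not widely tested, the chemists will annotate 140 random records without seeing software output. For all three tools, we will tabulate exact, partial and neighbour-only matches. Any-overlap scoring will not be used, since it rewards labels containing false sites. Partial matches will be examined for substrate atoms mapped into additions.

Final annotation will standardise charges and tautomers, classify records by size and containment, and apply rules for additions, eliminations and complex reactions to identify the initiating atom. Symmetry equivalents and the rule used will be stored. Remaining review time will go to complex reactions. Multistep records, concurrent transformations and chiral inversions will be excluded and counted.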